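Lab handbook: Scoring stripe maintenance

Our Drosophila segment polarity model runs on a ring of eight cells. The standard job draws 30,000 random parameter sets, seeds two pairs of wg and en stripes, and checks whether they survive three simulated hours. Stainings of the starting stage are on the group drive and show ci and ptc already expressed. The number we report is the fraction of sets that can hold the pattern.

A quick run with everything else zeroed can understate that fraction severalfold, because WG switches on misplaced en before the repressor CN accumulates.

1. Isolate ci, CI, CN, ptc and PTC with EN and HH at zero, since this background comes first.
2. Set the five derivatives to zero and use a root finder, since integration may oscillate.
3. Start all cells outside the en stripes at that solution. Inside, keep zeros, since EN represses ci.
4. Repeat for every parameter set, since the levels change.
5. Report the zero start alongside, since the gap is model dependent.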